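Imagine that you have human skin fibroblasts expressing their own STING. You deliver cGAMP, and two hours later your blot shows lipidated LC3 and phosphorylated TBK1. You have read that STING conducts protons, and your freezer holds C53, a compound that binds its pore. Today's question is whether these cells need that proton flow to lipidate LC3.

Most of you would add inhibitor and agonist at once, then take surviving phospho-TBK1 as proof that everything else worked. But C53 given that early, or beforehand, can stop STING short of the Golgi, where it activates TBK1 anyway. STING never reaches the vesicles that host most lipidation, so you would lose LC3 lipidation whether or not protons mattered.

Give STING a head start. Stain it with Golgin97 every half hour from zero to two hours, and find when the fraction at the Golgi is highest but LC3 puncta are absent. In fibroblasts, expect 30 to 60 minutes. Now deliver cGAMP in digitonin buffer for 5 to 10 minutes, restore inhibitor-free medium, and add C53 at your chosen time. Harvest at two hours. Don't dose late, because completed lipidation will not be reversed.

Run each compound alone and both together, and image every condition, since reports of this arrest are mixed. Only when confocal microscopy shows passage through the Golgi does lost lipidation point to the channel, and even then you are relying on one drug.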